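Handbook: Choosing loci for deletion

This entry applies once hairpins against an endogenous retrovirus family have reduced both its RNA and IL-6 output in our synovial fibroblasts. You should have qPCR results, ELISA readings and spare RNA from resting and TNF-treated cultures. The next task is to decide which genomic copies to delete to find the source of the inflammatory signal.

People usually shortlist only the targeted family's copies, but other families may also have fallen and may supply the active RNA.

1. Select about five other expressed families, including distant ones, because interferon or NF-κB feedback, though unproven, would need no sequence match.
2. Assay them for each hairpin, with and without TNF. Use primers that cannot amplify the target, and no-RT controls to reveal DNA.
3. Calculate 2^(−ΔΔCt) against reference genes and non-targeting cells to estimate what remains.
4. Keep each family's loci as candidates unless its confidence interval excludes a meaningful decrease, or you may discard the real source.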